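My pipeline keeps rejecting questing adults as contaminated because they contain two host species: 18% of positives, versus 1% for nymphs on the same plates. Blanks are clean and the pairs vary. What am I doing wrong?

Probably only the filter is wrong. Questing adults have fed twice, and larval meal DNA can survive both moults, so they can carry two hosts, whereas nymphs have fed once. Clean blanks, varying pairs and the low nymph rate on the same plates all argue against contamination.

Allow two hosts in adults, require each to pass your usual detection threshold, and restore the rejected samples. Keep flagging mixed nymphs and adults with three or more hosts, though interrupted feeding can explain a few.

Larval DNA may not persist this well everywhere, so check by retesting a dozen mixed adults in triplicate and ruling out cross-reaction with single-host controls. Scarce template will sometimes drop out, but if the pairs rarely return, tighten the threshold and require replicate agreement. If human or livestock DNA dominates, review handling and surface cleaning.

Report every adult detection as "larval or nymphal meal, stage unresolved", since the stronger signal, or even a lone one, may be the older meal.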